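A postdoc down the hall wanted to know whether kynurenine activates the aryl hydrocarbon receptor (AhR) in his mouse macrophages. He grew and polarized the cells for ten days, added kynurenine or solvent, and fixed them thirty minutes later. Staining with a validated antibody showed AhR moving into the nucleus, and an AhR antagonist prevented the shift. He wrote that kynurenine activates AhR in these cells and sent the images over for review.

His interpretation is sound. The result that calls for more caution is a CD206 increase emerging after nine or ten days of kynurenine exposure. By then, macrophages have had time to build up quinolinate, which probably drives that change, with NMDA receptors, Foxo1 and PPARγ as the suggested pathway. A receptor claim in that setting should wait until conversion has been inhibited and quinolinate added back.

Here the cultures were ten days old, but they met kynurenine for only thirty minutes. Days of product accumulation cannot explain the response, and the readout is the movement of the receptor itself. An enzyme block is unnecessary for his question.

He should finish in the usual way by measuring the ratio of nuclear to cytoplasmic signal on coded images, averaging within each independent preparation, and comparing solvent with kynurenine in the presence and absence of antagonist. His sentence can stay, with the exposure time included. Any later claim about long-term polarization would need its own experiment.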